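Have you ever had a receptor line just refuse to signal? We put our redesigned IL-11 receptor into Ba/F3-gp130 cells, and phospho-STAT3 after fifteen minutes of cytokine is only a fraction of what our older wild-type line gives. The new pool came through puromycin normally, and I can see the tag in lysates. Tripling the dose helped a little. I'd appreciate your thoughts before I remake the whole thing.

My best bet is that too little of the redesigned receptor reaches the surface, or that only part of the pool expresses it. Puromycin survival and a lysate band establish neither, and your older line may have been cloned or enriched by growth in IL-11. I wouldn't remake it yet.

Start with flow cytometry on live cells, comparing the new pool, the old line and parental Ba/F3-gp130. Use an extracellular tag or an antibody whose epitope you preserved, and stain gp130 too. In parallel, wash out growth cytokine, starve for about four hours, and measure phospho-STAT3 by flow after fifteen minutes of IL-11. Include Hyper-IL-6, or IL-6 plus soluble IL-6 receptor, to activate gp130 independently of your construct.

If a minority responds fully, you have a mixed pool, so sort for surface levels matching wild type. If surface staining is uniformly low despite plenty of protein, suspect folding or trafficking. A mostly Endo H-sensitive band would support ER retention, in which case revisit the signal peptide, tag position and any altered cysteines or glycosylation sites. If Hyper-IL-6 is weak too, the host cells have probably lost gp130 expression, and you should sort for it or use a freshly validated stock.

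If surface receptor and gp130 responses are normal, the redesign itself is the likely cause. The small gain from tripling the dose doesn't distinguish these possibilities, so titrate IL-11 from about 0.1 to 1,000 ng/ml and sample at 5, 15, 30 and 60 minutes. A right-shifted curve reaching the same maximum suggests weaker binding or complex assembly. A low plateau suggests partly inactive receptor or poor geometry, especially if you shortened the stalk. Restore its length or revert changes individually.

Should you need to rebuild, make a fresh wild-type pool alongside, using the same vector and host cells. Maintain both in IL-3, because selecting in IL-11 could enrich high expressers and hide a real defect.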